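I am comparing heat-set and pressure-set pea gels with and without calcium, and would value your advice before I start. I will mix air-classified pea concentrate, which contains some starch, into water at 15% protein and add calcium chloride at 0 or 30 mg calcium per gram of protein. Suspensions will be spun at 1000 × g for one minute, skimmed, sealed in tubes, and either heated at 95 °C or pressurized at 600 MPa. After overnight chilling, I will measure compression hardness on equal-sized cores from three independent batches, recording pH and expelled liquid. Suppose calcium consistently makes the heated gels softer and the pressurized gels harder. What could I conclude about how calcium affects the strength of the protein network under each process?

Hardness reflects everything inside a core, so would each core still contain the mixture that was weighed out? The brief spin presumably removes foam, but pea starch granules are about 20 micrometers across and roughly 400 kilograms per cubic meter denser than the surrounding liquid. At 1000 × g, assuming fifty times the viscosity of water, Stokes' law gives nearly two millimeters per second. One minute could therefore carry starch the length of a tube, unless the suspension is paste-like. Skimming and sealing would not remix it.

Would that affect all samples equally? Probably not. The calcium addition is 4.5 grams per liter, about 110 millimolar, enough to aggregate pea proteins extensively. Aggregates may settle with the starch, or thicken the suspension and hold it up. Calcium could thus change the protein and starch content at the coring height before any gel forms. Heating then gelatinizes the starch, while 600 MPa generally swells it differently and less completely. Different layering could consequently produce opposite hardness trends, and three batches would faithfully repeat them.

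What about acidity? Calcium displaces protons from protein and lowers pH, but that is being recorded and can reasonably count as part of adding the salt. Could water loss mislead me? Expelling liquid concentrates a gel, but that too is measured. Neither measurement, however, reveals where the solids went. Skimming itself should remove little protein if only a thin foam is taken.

And what about foam that never reaches the surface? I have been tracking solids, but a core can contain gas as well. Should calcium set the suspension into a weak gel, small bubbles might stay put, leaving the calcium samples more aerated than their controls. At 95 °C those bubbles would swell and could merge, whereas high pressure would shrink them. That predicts weak spots chiefly in the heated calcium gels, exactly where the softness is supposed to appear.

No calculation from these details tells me whether the suspension is stiff enough. That part is empirical: calcium-thickened pulse suspensions do tend to retain air despite a short spin. The evidence that the resulting voids explain the softness is still only suggestive.

I would confidently withhold the claim that calcium weakens the heated network. Run the comparison with gentle remixing after the spin to limit settling, and add small-strain modulus measurements and photographs of sliced gels. A falling modulus without voids would make network weakening credible, whereas an unchanged modulus with large voids would implicate air. Reinforcement under pressure likewise needs the modulus to rise.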